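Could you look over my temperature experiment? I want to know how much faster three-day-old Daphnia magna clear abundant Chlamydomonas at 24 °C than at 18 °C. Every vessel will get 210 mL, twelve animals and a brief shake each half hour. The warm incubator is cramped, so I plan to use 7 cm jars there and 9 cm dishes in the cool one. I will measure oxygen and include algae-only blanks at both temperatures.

At equal volume, young Daphnia magna swim and clear algae more slowly when the water is deeper relative to its width, even if oxygen and blanks match. Your jars will hold about 5.5 cm of water and your dishes 3.3 cm. That is enough to depress the warm group's rate and mask a benefit of warming.

Because each temperature has its own vessel, no analysis could separate the two influences. The jars fit both incubators, so use them throughout, with the same 210 mL fill and identical shaking.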